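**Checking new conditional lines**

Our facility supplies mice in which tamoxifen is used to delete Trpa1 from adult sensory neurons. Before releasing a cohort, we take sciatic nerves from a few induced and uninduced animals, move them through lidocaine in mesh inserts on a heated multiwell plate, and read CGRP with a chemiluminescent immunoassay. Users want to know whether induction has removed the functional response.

1. **Fill the stimulus wells with 10 mM lidocaine, and do not increase it to brighten the signal.** At 30 mM, controls give less CGRP and deleted nerves give more, partly by mobilising stored calcium independently of TRPA1 and TRPV1. A fully induced cohort could be wrongly rejected, whatever the detector.
2. **Use 2.89 mg/mL hydrochloride monohydrate in carbogen-gassed synthetic interstitial fluid, with 1.5 mM calcium at pH 7.4.** The response we want requires calcium entry.
3. **Equilibrate for 30 minutes at 32°C.** This clears peptide released during dissection.
4. **Move inserts every five minutes through buffer, buffer, stimulus and buffer, once only.** A repeat challenge may meet desensitised channels.
5. **Subtract well two from well three and compare groups by Mann–Whitney.** This removes resting secretion. Complete deletion should cut the response at least tenfold, and a smaller drop suggests incomplete loss.
6. **Run spare nerves without calcium whenever the protocol changes.** Support for other concentrations and timings is lacking, and continued release warns that another route is involved.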